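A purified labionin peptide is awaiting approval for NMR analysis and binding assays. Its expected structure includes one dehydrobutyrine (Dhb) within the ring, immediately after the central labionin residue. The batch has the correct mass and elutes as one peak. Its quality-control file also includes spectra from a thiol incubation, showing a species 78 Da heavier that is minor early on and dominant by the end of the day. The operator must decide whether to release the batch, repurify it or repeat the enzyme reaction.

Do not reject the batch on this signal. Counting adduct as uncyclized material assumes that Dhb is protected by the neighboring quaternary carbon. In fact, labionin can make that Dhb much more receptive to thiols, probably by pushing it toward tetrahedral geometry. Good material may exceed 70% labeling within five hours, so remaking it could simply reproduce the result.

1. Verify the ring independently. Iodoacetamide should give no +57.02 Da product, and fragmentation inside the ring should be suppressed. Use hydrolysis, derivatization and LC-MS to distinguish labionin from lanthionine plus dehydroalanine, which has the same mass. This step carries the most weight in the decision.

2. Prepare a linear reference by changing the ring-forming serines and cysteine to alanine, and confirm that its threonine is dehydrated. Avoid a threonine mutant, which may form lanthionine instead of labionin.

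3. Ensure that Dhb is available. Some synthetases attach histidine to it with no mass change, so protect or replace any such histidine in the test material.

4. Incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Record the +78.01 Da adduct at one and five hours. Forcing conditions could blur the contrast.

5. Calculate f = adduct/(adduct + unreacted), assuming comparable ionization, and k = −ln(1 − f)/t. The two rate estimates should agree. Expect roughly 0.3 to 0.5 per hour for activated Dhb, which makes partial early labeling normal. The reference may show no adduct despite containing Dhb.

Release the untreated batch if the structural checks pass and labeling gives a single, steadily increasing adduct. Rework it if those checks reveal free cysteine or the wrong crosslink. The expected rates derive from one scaffold and the mechanism is tentative, so measure other Dhb positions or ring types directly before setting acceptance limits.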